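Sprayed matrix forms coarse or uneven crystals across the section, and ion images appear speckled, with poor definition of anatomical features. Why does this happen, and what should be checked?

Most often the spray is too wet. Droplets merge and dry slowly, growing large crystals that create hot spots and let analytes migrate. Try halving the flow and doubling the passes to keep the same matrix load, with 10 to 30 seconds of drying between passes. If the surface still stays wet, raise the nozzle temperature by 5 to 10 °C or increase the organic content. Stop once the coating is fine, because an overly dry spray extracts poorly.

The next suspect is an unsteady spray from a partly blocked nozzle, bubbles or fluctuating gas pressure. Flush the line, clean the tip, and check the pressure and nozzle height. Matrix near saturation encourages clogging, so make it fresh, filter it, and dilute it if the tip keeps crusting.

The tissue can also be responsible. Bring frozen slides to room temperature in a desiccator for 20 to 30 minutes to avoid condensation. Salt and OCT both disturb crystallization, so avoid OCT and wash if your analytes allow it, using brief dips in cold 50 mM ammonium formate for lipids or graded ethanol for proteins.

If you use an additive, check its concentration. Peracetic acid in norharmane, for example, gives fine crystals near 5 mM, but a modest excess can coarsen them on tissue and cut signal. Other recipes may differ, so compare crystals and signal on tissue against plain matrix, using closely spaced concentrations because wide steps can skip the useful range.

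The quickest way to separate these is to spray a clean slide alongside a section and inspect both under a microscope. Coarse crystals throughout both suggest a wet spray, scattered blobs or stripes suggest the nozzle or track spacing, and a poor coating only on tissue points to the sample or to excess additive. Aim for crystals well below your pixel size. If only weak ions are speckled after the coating improves, you are probably near the detection limit and need more shots or larger pixels.

If spraying still cannot give fine enough crystals, particularly for pixels below about 20 µm, switch to sublimation, adding gentle solvent vapor recrystallization if sensitivity drops. Once you get a good coating, photograph it and record the slide's weight gain, so you can check later slides before committing instrument time.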